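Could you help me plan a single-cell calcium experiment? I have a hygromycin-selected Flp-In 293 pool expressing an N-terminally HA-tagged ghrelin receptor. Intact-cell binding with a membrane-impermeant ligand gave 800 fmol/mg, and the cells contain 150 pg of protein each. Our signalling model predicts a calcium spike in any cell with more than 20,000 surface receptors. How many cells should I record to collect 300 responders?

Your recording target depends on the fraction above threshold, which binding cannot supply. The mean is M = 0.602 × 800 × 150, about 72,000 receptors, so it may look as though every cell qualifies. But hygromycin selects only for resistance. With some receptors, Flp-In pools range from undetectable to very high expression.

Before booking the microscope, stain chilled live cells for HA and run flow cytometry, using parental cells to set the detection limit. Subtract background, scale the intensities to average 72,000, and find the fraction q above 20,000. Record 300/q cells, plus a margin.

For a provisional budget, let a fraction f of 0, 0.25 or 0.5 have no receptor. Make the rest lognormal with mean m = M/(1 − f) and coefficient of variation c between 0.35 and 1.5, using σ² = ln(1 + c²) and μ = ln(m) − σ²/2. These hypothetical cases require roughly 300 to 650 cells, and only staining can place your pool. Finally, stain the recorded cells too, since apparently negative cells may still signal.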